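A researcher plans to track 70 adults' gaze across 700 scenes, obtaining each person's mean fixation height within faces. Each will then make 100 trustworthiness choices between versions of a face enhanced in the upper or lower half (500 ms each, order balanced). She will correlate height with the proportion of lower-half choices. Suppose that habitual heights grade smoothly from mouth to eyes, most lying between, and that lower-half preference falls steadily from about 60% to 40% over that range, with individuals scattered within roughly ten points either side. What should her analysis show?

She should find a clear negative correlation, roughly r = −0.7: people who habitually look higher on faces choose the lower-half version less often.

With most people between mouth and eyes, a 20-point decline across the range gives the trend a standard deviation of about 5 points. Scatter within ten points either side also implies a standard deviation near 5, about what sampling 100 binary choices produces. Fixation height therefore explains around half the variance. With 70 people, the 95% interval would be roughly −0.8 to −0.55, with p well below 0.001.

Could a few extreme observers or a non-normal distribution be responsible? That would require isolated points with high leverage, or separate clusters. Here the heights grade smoothly, the decline is steady and nobody lies far from the line, so removing a few people would change little, and Pearson and Spearman coefficients should agree closely. She can report that habitual fixation height predicts which half of the face people favour when judging trustworthiness.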